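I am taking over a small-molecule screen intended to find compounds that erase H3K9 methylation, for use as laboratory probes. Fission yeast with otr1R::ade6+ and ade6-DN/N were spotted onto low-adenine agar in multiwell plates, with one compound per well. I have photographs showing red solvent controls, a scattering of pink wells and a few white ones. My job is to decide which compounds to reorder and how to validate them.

What would a perfect inhibitor look like here? It should mimic clr4∆, whose color depends on the allele at the native ade6 locus. With ade6-m210 I would expect almost white cells, but with our ade6-DN/N I should expect definite pink. Ordering by paleness could therefore make me miss a compound that works completely.

First, I will spot the parent and clr4∆, with the same reporter and allele, in our wells with solvent, using the screen's incubation conditions. The color evidence comes mainly from mutants in one group's hands, and findings elsewhere are mixed, so I must see whether it holds in this format.

Second, and most importantly, I will choose compounds that turn the parent the shade of that clr4∆ spot. Whiter wells could reflect interference with Hsp90, Mas5 or transcription. They could also reflect failure to make pigment, as happens when ade5 is silenced. If we want to pursue those, they go on a separate list for reporter RT-qPCR.

Third, I will retest my choices beside the controls and examine growth on rich medium containing each compound. Marked slowness or temperature sensitivity lowers the priority, because it resembles a chaperone defect. Vigor without adenine is no use for ranking, given that chaperone mutants beat clr4∆ at it.

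Fourth, I will quantify tlh or cenH RNA in treated cells. Blocking RNAi should give pink too, but only a general loss of heterochromatin should raise these transcripts strongly.

Fifth, I will run H3K9me2 ChIP at native dg and tlh against act1. I want background at both sites. If about a third to a half of the normal dg signal remains and tlh keeps its mark, the effect is RNAi-like. The reporter locus would lose methylation either way.

I cannot predict how many pink wells will survive these tests, so I will order small amounts initially.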